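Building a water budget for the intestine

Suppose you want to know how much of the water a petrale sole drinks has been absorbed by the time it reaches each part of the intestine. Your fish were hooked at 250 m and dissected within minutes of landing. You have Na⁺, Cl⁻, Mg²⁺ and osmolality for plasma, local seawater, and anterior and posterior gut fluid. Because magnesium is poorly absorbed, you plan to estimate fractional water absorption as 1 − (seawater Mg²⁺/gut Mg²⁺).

The calculation needs resting magnesium concentrations, which these samples may not supply. Hauling a fish upward for even a few minutes probably forces seawater into its intestine, with or without a swim bladder. This dilutes anterior Mg²⁺, so the formula understates early absorption and credits too much to later segments. Added Na⁺ and Cl⁻ make the false gradient look convincing.

First compare each fish's anterior fluid with its plasma. Resting osmolalities nearly match, and an excess near 100 mOsm/kg with high Na⁺ and low Mg²⁺ suggests intrusion.

Take the budget's inputs from fish that have recovered in aerated seawater at bottom temperature. Allow about nine days to seven weeks, sampling on several dates to confirm a plateau, since the minimum is unknown. Withhold food and handling for at least the last four days. Collect blood, euthanise, and process each segment exactly as you did at sea.

Present the deck fish as a comparison affected by capture, noting that holding also changes pressure and feeding. If they are all you have, report post-capture concentrations and leave the resting budget uncalculated.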